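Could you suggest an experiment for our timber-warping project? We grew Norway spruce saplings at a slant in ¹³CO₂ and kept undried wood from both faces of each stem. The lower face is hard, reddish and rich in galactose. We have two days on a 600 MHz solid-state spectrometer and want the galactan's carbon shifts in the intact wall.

That reddish lower face is compression wood, whose galactan can be too immobile and disordered for INADEQUATE to resolve, even undried. The evidence comes from one pine species, so first compare cross-polarisation (CP) spectra with direct polarisation at 2 s and 20 s delays. Sharp galactan lines favoured at 2 s would justify direct-polarisation INADEQUATE. Otherwise, record CP proton-driven spin diffusion with 30 ms mixing on both faces. Subtract upper-face slices from lower-face slices at 78.5 ppm (4-linked galactose C4) and 69.5 ppm (terminal C4), initially scaling to cellulose at 89 ppm. Assign only peaks that stay put as the scaling varies.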